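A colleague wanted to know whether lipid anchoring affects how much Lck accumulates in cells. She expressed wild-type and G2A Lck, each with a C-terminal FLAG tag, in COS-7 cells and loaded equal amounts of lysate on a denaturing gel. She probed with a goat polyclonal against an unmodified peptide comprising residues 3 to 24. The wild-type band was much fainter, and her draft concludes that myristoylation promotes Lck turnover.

The blot does not yet show a difference in abundance. A weak wild-type band is what she should anticipate if myristate hides the serum's epitope. This can happen in denatured samples even when the immunogen omits Gly2. One untested explanation is that the polyclonal response concentrates on a single site beside the lipid. Support for the effect is narrow, so her serum needs its own check.

She should probe serial dilutions of both lysates with the serum and anti-FLAG, and compare serum-to-FLAG ratios within the linear range. A much lower ratio for wild type indicates poor recognition, and its faint band may represent only unmodified molecules. Matching ratios, with both signals reduced, would support a real drop in abundance. Tritiated myristate labeling can confirm the modification independently.

Lck also has palmitoylated cysteines nearby, and G2A usually prevents their modification. Cysteine mutants with and without G2A would separate the effects of myristate, palmitate and the substitution. Meanwhile, she should measure abundance by FLAG and withhold the turnover claim.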